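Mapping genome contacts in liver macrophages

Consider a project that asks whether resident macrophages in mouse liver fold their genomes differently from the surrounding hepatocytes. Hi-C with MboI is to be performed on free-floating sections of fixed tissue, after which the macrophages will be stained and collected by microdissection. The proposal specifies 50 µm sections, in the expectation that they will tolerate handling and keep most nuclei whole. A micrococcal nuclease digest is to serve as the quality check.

Hi-C data arise when a restriction enzyme cuts crosslinked chromatin, the ends are labeled with biotin, and neighboring ends are joined and sequenced. An uncut site contributes no junction. In floating sections of fixed liver, MboI cuts poorly above about 10 µm, so the proposed thickness would undermine the first of these reactions. The proposed check would conceal the fault, because micrococcal nuclease digests even 50 µm sections well.

The decisive change is to cut thin. Sections of 8–10 µm withstand all of the following procedure.

1. Immerse small blocks in 1% paraformaldehyde at 17°C for 4 h, then quench with glycine. Less than 3 h leaves liver too soft to cut well.
2. Section at 8–10 µm on a vibratome in ice-cold PBS.
3. Hold the sections on ice for 20 min in lysis buffer containing 0.2% Tween-20.
4. Incubate in 1.2% SDS at 65°C for the whole of an hour, as a shorter incubation worsens digestion. Then treat with 1% Triton X-100 for 15 min at 37°C.
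5. Incubate with MboI overnight at 37°C. Assess this digest by de-crosslinking a sample and comparing it with undigested DNA on a gel.
6. Fill in with biotin at 37°C for 2 h, and ligate at 25°C for 8 h. These long incubations together improve ligation, which should produce a sharp high-molecular-weight band.
7. Stain the sections and microdissect the macrophages.

Libraries from whole sections should have roughly two-thirds to nine-tenths valid pairs after deduplication, with liver toward the upper end.

Thin sections do sacrifice whole nuclei, but collecting more profiles makes up the DNA. The project should therefore cut at 8–10 µm and gather a little over two macrophage nuclear profiles for each cell's worth of DNA, about 6 pg.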